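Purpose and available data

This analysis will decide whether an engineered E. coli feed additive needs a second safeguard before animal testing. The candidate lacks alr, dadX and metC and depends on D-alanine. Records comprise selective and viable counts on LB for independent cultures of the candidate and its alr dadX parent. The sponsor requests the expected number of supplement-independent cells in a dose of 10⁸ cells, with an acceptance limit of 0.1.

Primary input. Expected escapees per dose will equal escape frequency multiplied by 10⁸. The existing records cannot settle that frequency, because escapees with poorly built walls probably burst on LB. An undercount near tenfold could reverse the decision, and the apparent gain from deleting metC may not hold under osmoprotection. New paired measurements will therefore come first.

Measurements. Protective plates will combine equal volumes of 75 g/L brain-heart infusion with 20 g/L agar and 200 g/L sucrose with 10 mM magnesium sulfate, autoclaved apart. Every washed, independent culture of either strain will go onto these and LB, both unsupplemented and with 200 µg/mL D-alanine. Counting at 37°C will end when totals are stable. Confirmation will require regrowth on the selective medium of origin.

Estimation. Confirmed escapees will be divided by viable cells plated on the corresponding medium. Frequencies and strain ratios will carry 95% confidence intervals and will not be pooled across media. Zero counts will be assigned an upper bound of three divided by cells plated. Since the limit corresponds to 10⁻⁹, more than 3 × 10⁹ cells will be plated per strain and medium.

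Decision. The candidate will pass only if its upper confidence limit meets the criterion on both media. Otherwise, a diaminopimelate requirement will be considered. Any resulting strain will be retested on both media, using 50 µg/mL diaminopimelate and withholding the supplements individually and together.

Limitations. No fixed correction will replace measurement, since evidence for the gap covers few strains and does not separate osmotic from nutritional effects. Should only LB data be available, the report will call the estimate provisional and warn that the deletion's benefit may shrink or vanish. Persistence in animals will be assessed separately, because rich plates repress metC and can conceal its contribution where methionine is scarce.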